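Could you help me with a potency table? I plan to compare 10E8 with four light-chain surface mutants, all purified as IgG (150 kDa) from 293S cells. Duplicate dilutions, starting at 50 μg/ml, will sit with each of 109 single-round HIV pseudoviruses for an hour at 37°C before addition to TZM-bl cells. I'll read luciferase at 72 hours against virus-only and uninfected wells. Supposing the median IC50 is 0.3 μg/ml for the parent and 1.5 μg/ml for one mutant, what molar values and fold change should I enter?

Let's start with what differs between parent and mutant besides the intended substitutions. Both are IgG from the same cell line, tested on the same viruses, and a few changed residues barely affect the 150 kDa mass. We can therefore use one conversion for both: 1 μg/ml is about 6.7 nM.

Aggregation is an error that need not cancel, because surface mutations can change solubility. How much would we need? To create a fivefold gap through lost material, about 80% of the mutant would have to be inactive with the parent fully active. A more ordinary 5–10% would shift its IC50 by only about 1.1-fold. Aggregates could also add avidity, but HIV's sparse spikes and this recessed epitope offer little scope for that. Nothing described suggests a preparation bad enough to change the table. Both medians also sit well below 50 μg/ml, so resistant viruses won't distort them provided we keep them in the ranking as greater-than values.

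We enter 2.0 nM for the parent and 10 nM for the mutant, expressed per IgG molecule. The mutant has a fivefold higher median IC50, meaning it is fivefold less potent, and we label that figure as the ratio of panel medians.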